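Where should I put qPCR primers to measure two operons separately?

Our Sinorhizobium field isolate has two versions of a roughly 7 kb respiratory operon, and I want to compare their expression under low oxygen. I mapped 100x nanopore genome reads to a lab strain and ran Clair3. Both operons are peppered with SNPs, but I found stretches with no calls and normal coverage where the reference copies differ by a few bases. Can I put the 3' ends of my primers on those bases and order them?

First confirm that your isolate really has those bases, because primer specificity depends on them. In a long duplication full of SNPs, the aligner can assign reads to the wrong operon. The resulting blend of alleles may produce no call at a real variant, even with normal coverage and good calls on either side. Your primer could then fail or amplify the other transcript, which would look like an expression difference.

Work through these steps, of which the fifth matters most.

1. Find where the duplication ends. Compare the reference with itself using `nucmer --maxmatch --nosimplify` and `show-coords -rTH -I 60`, throw out hits to the same coordinates, and merge the remaining spans.
2. Measure variation in 100 bp bins, counting differences visible in the reads as well as called ones. Mark repeats that exceed the genome's usual level.
3. Check base proportions across both operons, especially under the proposed primers. A reference match should be nearly unanimous. A split well beyond single-copy noise is suspicious, more so when it includes the other operon's base.
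4. Get a second call set from Medaka, matching its model to your basecaller. It may pick up the hidden variants, whereas most other callers tend to miss the same sites. Little evidence backs that advantage, so check it against step 5.
5. Build each operon's sequence from reads that reach well into its unique neighbouring DNA, ideally on both sides, or from a spanning de novo assembly. Count how many reads actually qualify. The splits should go away; if they persist, look for a third copy or a mixed culture. Compare both sequences with the reference.
6. Treat a primer site as matching only with that support. Label anything else as uncalled but unresolved, and keep primers off it.

Then align the two resolved operons and place your 3' ends on confirmed differences. Most repeats are called properly, so your original sites may well survive.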